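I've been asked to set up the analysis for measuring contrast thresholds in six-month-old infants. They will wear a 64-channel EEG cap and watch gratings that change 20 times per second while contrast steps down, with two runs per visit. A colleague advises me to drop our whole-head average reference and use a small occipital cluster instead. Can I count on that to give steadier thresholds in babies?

Not in babies, until I've checked. In healthy young adults viewing gratings at this rate, the cluster does raise z-scores and make thresholds more repeatable within a session. That makes it worth trying, and the check costs me no extra recording time.

After repairing bad channels, I'll make two copies of each recording. One gets the whole-head average. In the other, I'll subtract the mean of O1, O2, Oz, POz and Iz from every channel. I mustn't average those five waveforms afterward, since they will sum to zero.

Everything else has to match. I'll average each step's one-second epochs, express the 20 Hz amplitude as a z-score against neighboring frequency bins, and apply identical rules for picking the electrode and threshold. Then I'll tabulate z-scores, failed estimates and agreement between the two runs under each reference.

If the cluster lifts the z-scores and the runs agree at least as well, I'll adopt it for the infants. Otherwise I'll keep the whole-head average.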